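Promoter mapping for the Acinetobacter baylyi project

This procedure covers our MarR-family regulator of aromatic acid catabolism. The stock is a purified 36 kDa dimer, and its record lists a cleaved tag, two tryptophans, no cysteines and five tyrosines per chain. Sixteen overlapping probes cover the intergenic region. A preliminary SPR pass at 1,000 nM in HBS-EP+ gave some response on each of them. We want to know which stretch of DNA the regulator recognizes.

1. **Read the construct record before choosing a buffer.** MarR proteins with a cysteine can become disulfide-linked and appear to bind everywhere, so they are screened with DTT. This chain has none and cannot form such links. Proceed without reductant or an oxidation test.

2. **Keep the standard buffer.** Use 10 mM HEPES at pH 7.4, 150 mM NaCl, 3 mM EDTA and 0.05% Tween 20. Make protein dilutions from the same bottle, because mismatched solutions cause refractive index jumps.

3. **Capture each probe and note its response.** Leave the reference cell without test DNA, and add an unrelated duplex to the series. The reference accounts for bulk and surface effects, while the duplex shows general affinity for DNA.

4. **Titrate the protein at 10, 100 and 1,000 nM.** Nonspecific binding is common at the top concentration and usually fades on dilution. Retain the full range, since fractional occupancy is C/(C + KD) and a weak operator may be nearly empty at low protein concentration C.

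5. **Put all probes on one scale.** Read the reference-subtracted signal near the end of injection and compute %Rmax = 100 × response/Rmax. For a single bound dimer, Rmax = captured DNA response × (36 kDa/probe mass in kDa) × 0.78. This prevents heavily loaded probes from looking like better targets. Values much greater than 100% suggest more than one dimer per probe.

6. **Suppress any remaining background in the usual way.** Increase NaCl gradually or add nonspecific competitor, altering one variable at a time. Both tend to favor the operator over general DNA binding. If signals stay uniform, inspect the stock for aggregates and the reference trace for surface binding.

7. **Define the boundaries.** Align the probes that exceed the unrelated control, then test progressively shorter versions. Binding falls when a truncation removes bases that the regulator needs.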